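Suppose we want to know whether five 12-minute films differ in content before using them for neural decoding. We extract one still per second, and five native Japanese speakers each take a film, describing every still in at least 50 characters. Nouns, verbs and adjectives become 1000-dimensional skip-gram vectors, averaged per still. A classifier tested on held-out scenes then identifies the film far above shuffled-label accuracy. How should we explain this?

Skip-gram vectors represent the words a writer chose, so their average reflects both what was in the still and how that person describes things. One annotator may habitually mention colours, another emotions, and another may begin every entry with "a scene showing". Synonyms have similar vectors, which softens small wording differences, but consistent habits of vocabulary and attention survive averaging.

Would those habits matter here? If everyone described every film, they would be shared across films. Instead, each film has its own annotator, so identifying the writer is enough to identify the film. With 720 stills per person, the classifier has plenty of examples to learn from. Held-out scenes have the same writer, and shuffling labels destroys the writer and content signals together, so neither check separates them.

The high accuracy could therefore come from content, writing style or both. The films may well differ, but this result cannot establish it. We should have each annotator describe stills from all five films, then test on held-out scenes described by an annotator excluded from training.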